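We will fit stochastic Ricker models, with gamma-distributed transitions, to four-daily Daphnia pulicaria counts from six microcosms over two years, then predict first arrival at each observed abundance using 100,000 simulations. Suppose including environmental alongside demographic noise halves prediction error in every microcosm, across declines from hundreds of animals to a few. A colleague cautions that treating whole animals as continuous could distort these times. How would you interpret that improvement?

The two kinds of noise scale differently, which gives your comparison its power. Demographic variance in abundance grows roughly in proportion to population size, whereas environmental variance grows with its square. A demographic-only model therefore tends to make large populations too steady, or to inflate its noise at low numbers to compensate. Either error would distort the timing of a decline.

Your colleague is right that a gamma distribution permits fractional animals and never reaches exactly zero. However, rounding by half an animal is 0.5% at a hundred and 5% at ten, and ordinary births and deaths over four days will usually blur such steps. Discreteness becomes important at the last few individuals, while most of your range lies above that. Both models also share the approximation. To explain a halving in all six microcosms, it would have to penalise one model strongly and selectively, with the final few counts dominating the error. That seems unlikely. Define arrival as first reaching or falling below each abundance, identically for data and simulations.

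An extra variance parameter could also flatter a model assessed on its fitting data. But you fit one-step transitions and score passage times, so the parameter is not tuned directly to that score. One parameter against roughly 180 counts per vessel is unlikely to deliver so large and consistent a gain by chance.

I would take the improvement as good evidence that demographic noise alone is inadequate, and that including environmental variance materially improves predictions of decline times in these microcosms. That term represents fluctuations shared among individuals, without identifying their cause. The continuous approximation does not undermine this conclusion, although predicting the death of the very last animal would warrant an integer-valued model.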